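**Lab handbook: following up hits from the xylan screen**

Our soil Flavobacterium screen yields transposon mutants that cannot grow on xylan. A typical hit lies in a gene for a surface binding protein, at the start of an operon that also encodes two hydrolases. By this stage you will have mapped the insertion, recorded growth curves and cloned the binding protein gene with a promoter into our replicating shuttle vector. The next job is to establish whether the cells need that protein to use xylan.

Most people would transform the mutant, see growth return and declare the gene confirmed. However, the transposon may silence both hydrolases, and a plasmid carrying only the first gene can restore their expression, apparently by recombining into the operon. The mechanism is unconfirmed and its frequency in our organism is unknown, so complete these steps.

1. **Grow the wild type, mutant, empty-vector strain and complemented clones together.** Use a medium that supports all four and induces the operon, and assay xylan use on the same cultures you sample. A separate culture may contain a different share of recombinants.
2. **Measure hydrolase expression in all four by RT-qPCR or immunoblot.** The complemented clones matter most. Empty vector lacks the sequence needed for the crossover, and repeating the transformation is no substitute because every clone can be affected.
3. **Amplify the locus with chromosomal primers outside the cloned fragment.** A wild-type product points to a double crossover that removed the transposon.
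4. **Run vector-to-chromosome junction PCR or a Southern blot.** A single crossover past the transposon puts the plasmid's promoter and an intact gene before the hydrolases. Such cells stay resistant and may still yield free plasmid.
5. **Judge growth, expression and structure together.** Recovery with the hydrolases still off means the binding protein suffices for rescue. With them back on, they could account for none, some or all of it.
6. **Separate the genes if doubt remains.** Build an unmarked in-frame deletion and complement it at a distant site, minimising shared sequence, or supply only the hydrolases to the original mutant. Recheck expression, because the new strain needs the same proof.
7. **Search the freezer for other alleles.** An equally polar insertion that preserves binding protein function and grows normally argues against hydrolase loss as the sole cause. An ambiguous rescue is no reason to discard the candidate.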